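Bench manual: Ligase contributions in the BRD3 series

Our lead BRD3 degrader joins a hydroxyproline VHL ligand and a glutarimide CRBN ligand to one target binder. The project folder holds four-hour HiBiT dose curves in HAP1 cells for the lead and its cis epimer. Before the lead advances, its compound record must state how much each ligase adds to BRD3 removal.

Equal doses of two stereoisomers need not produce equal concentrations inside a cell. A better-accumulating cis epimer can tie or overtake the lead using CRBN alone, concealing a substantial role for VHL.

1. Base the record on the lead itself, titrated in wild-type, VHL-knockout and CRBN-knockout HAP1 cells. Using one molecule avoids the mismatch between isomers. Include a second clone of each knockout to expose clonal effects.

2. Read HiBiT continuously and fit F(t) = 1 − Dmax × (1 − exp(−λt)) to the fraction remaining, because similar endpoints can mask different speeds. Take λmax from the plateau across doses, leaving out the hook region.

3. Enter potency shifts and λmax values. When the two knockout rates add up to wild type, treat their proportions as approximate shares, with the CRBN knockout representing VHL.

4. Obtain live and lysed CRBN NanoBRET IC50s for both isomers, reading live cells at two and five hours because differences can widen. With lysed values equal, a smaller live/lysed ratio suggests higher availability. Always measure this, as there is too little evidence to predict which isomer will be favored.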